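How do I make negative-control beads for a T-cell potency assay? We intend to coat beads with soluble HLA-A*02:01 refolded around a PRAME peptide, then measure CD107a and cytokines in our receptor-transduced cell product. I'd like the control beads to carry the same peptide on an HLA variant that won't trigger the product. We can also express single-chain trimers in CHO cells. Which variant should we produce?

**Accepted answer:** V152E is the one to try first, unless you already know that K66A silences your receptor. K66A is popular, but it remains stimulatory for a hepatitis B-specific line, and an active control would make your product's specific response look too small.

V152E silences that line and one unrelated receptor. That is known for tethered trimers on CHO cells, so both your receptor and your refolded material need checking.

Begin with PRAME trimers, wild type and V152E, numbered by the mature heavy chain. Express them transiently and match surface HLA-A2. Incubate with your product for three hours, then read CD107a, IFN-γ and TNF. Look for a wild-type response with the mutant at the untransfected level, and confirm in stable clones. Should activity persist, screen other helix substitutions.

Next, refold the successful variant and repeat the comparison on beads with matched HLA-A2 coating. Approve it only if wild-type beads activate the product and mutant beads behave like beads without HLA.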